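Anyone treating Fabry mice with replacement enzyme might assume that the total of the stored lipid Gb3 shows how well it works. In kidney, however, non-hydroxylated forms fall while hydroxylated forms barely move, making a strong action look modest. A sum understates any change that its parts don't share.

**Exercise**

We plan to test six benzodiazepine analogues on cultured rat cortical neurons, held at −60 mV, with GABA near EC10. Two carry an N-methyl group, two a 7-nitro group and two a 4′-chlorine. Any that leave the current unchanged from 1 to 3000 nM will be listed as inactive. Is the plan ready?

**Solution**

The current is also a sum, covering every site that a compound acts on. Potentiation at the benzodiazepine site corresponds to the responsive lipid. Inhibition elsewhere would obscure it more thoroughly than the unresponsive lipid does, since subtraction can reach zero. An active analogue would then be listed as inactive.

This probably happens with some 4′-chloro compounds at α1β2γ2 receptors. In neurons it is a suspicion that needs testing first.

Lipids can be separated by mass, but these actions need a blocker. Repeat every flat curve in full with 3 µM flumazenil, pre-applied with the compound to block the benzodiazepine site. Divide by the response to GABA plus flumazenil, correct for rundown, and look for a concentration-dependent fall below 1.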